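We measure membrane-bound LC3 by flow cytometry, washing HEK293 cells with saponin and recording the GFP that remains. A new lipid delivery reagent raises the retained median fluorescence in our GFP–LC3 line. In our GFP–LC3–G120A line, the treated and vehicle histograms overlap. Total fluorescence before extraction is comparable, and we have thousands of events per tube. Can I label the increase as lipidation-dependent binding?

A G120A signal tells you how the mutant behaves alongside the cell's own lipidated LC3, which your cytometer cannot see. That untagged protein may take up the available binding sites, leaving the mutant soluble even if it could otherwise be recruited. Collecting more events or gating on equal expression does nothing about this. You need to measure both constructs where no LC3 can be lipidated.

1. Get an ATG5 knockout and its matching HEK293 parent. A blot of chloroquine-treated knockout cells must show no LC3-II.
2. Introduce the two constructs individually into both backgrounds.
3. Split each of the four populations among vehicle, delivery reagent, and two hours of starvation. Only the parent carrying normal GFP–LC3 should show starvation-induced recruitment.
4. Extract all twelve samples identically. Within each population, subtract the vehicle median from the treated median. Never borrow the parental baseline, because knockouts build up p62 aggregates that can hold unlipidated LC3.
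5. Image matching samples to establish that the retained GFP is on the target membranes. Cytometry cannot distinguish these from aggregates.
6. Blot the extracted cells for endogenous LC3, normalizing to a membrane protein. Look for reagent-induced LC3-I retention with no LC3-II in knockouts. Finding retained LC3-I in the parent as well makes a knockout peculiarity less likely.

Your label is justified if the increase appears only with normal LC3 in the parent and the target membranes still form without ATG5. If both constructs gain membrane signal in knockouts, binding can happen without lipidation, despite your overlapping histograms. A knockout response from the normal construct alone calls for checking residual or ATG5-independent lipidation.

The evidence for hidden recruitment is narrow, and competition has not been shown to cause it. Your reagent may truly depend on lipidation, but the current tubes cannot establish that.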